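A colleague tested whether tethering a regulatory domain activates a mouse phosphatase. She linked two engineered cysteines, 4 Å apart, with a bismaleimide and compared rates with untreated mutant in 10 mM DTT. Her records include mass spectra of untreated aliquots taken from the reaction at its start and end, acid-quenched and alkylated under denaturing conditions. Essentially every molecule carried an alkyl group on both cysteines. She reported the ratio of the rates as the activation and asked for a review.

Check first whether the control's cysteines were free during the assay. A pair this close can form a disulfide that mimics the tether and may withstand 10 mM DTT. That would shrink the apparent activation and call for a reductant titration alongside crosslinked enzyme.

Her spectra settle the matter. Cysteines joined in a disulfide cannot take up the alkylating reagent, and both of hers did, at both ends of the reaction. The control was therefore unlocked under the conditions that count. She should keep her buffer and report crosslinked rate divided by untreated rate, with its uncertainty, as planned.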